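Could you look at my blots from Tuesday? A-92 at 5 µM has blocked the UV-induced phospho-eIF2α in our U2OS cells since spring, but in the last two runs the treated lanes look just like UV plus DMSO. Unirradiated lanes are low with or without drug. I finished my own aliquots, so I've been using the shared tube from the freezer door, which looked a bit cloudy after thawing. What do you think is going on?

My bet is the shared tube. Cloudiness suggests that repeated opening has let water into the DMSO and precipitated the A-92, so your cells are getting well under 5 µM. Your low baseline and intact UV response suggest the assay is fine.

Make a fresh 10 mM stock in anhydrous DMSO and keep single-use aliquots at −80 °C. Then compare fresh stock, shared stock and DMSO in one UV experiment. If you have no powder, warming to 37 °C and sonicating may rescue the tube temporarily, though its concentration will be uncertain.

If fresh drug also fails, check whether the UV dose or harvest time has drifted, then thaw earlier-passage cells. Meanwhile, flag the tube so nobody else loses a week.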